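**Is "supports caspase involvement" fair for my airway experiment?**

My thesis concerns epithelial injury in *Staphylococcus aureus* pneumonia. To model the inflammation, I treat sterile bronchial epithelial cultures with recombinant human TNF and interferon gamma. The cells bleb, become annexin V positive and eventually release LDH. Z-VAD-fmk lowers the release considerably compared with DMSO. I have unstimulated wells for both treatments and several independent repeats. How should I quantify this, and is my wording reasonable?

**Best answer**

A quick reply prompted by "*S. aureus*" and "Z-VAD-fmk" would wrongly send you off to get bacterial mutants. That concern belongs to epithelial infections in which live bacteria reach the cytosol and secrete staphopain A. This protease promotes apoptosis-like death and is itself inhibited by the drug, so rescue there could have a bacterial explanation even when colony counts match.

Your cultures are sterile and your stimulus is two human cytokines. There is no bacterial protease to inhibit, so the standard interpretation is fine.

Subtract the unstimulated drug reading from the stimulated drug reading, and do likewise for DMSO. Then calculate protection as 1 − (corrected drug LDH / corrected DMSO LDH). Do this for each repeat, and report the mean and spread along with the dose and time.

"Supports caspase involvement" is fair, especially alongside your morphology. Keep the customary note that Z-VAD-fmk can also inhibit host cathepsins and calpains. If you later want to say that a particular caspase is required, knock it out.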